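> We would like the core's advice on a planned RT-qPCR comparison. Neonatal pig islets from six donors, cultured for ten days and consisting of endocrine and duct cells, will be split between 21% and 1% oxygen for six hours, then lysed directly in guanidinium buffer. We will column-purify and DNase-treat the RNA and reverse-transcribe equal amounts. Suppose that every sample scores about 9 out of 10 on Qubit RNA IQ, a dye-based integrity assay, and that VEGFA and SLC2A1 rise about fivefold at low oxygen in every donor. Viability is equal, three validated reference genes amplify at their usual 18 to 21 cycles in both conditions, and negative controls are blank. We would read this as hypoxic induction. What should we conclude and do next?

Your reading depends on the fivefold rise reflecting transcript abundance, so the first thing to consider is whether RNA quality could imitate it. Qubit RNA IQ compares dye binding to large or structured RNA with binding to small fragments. It is an indirect measure and can miss moderate degradation, which might matter in pancreatic material because acinar cells are known to be exceptionally rich in RNase.

Your samples, however, are endocrine and duct cells after ten days of culture, lysed straight into guanidinium. The main RNase source is largely gone, and the remainder should be rapidly inactivated. More directly, three reference genes amplify at their usual cycles from equal RNA input in both conditions. Short qPCR targets tolerate moderate fragmentation, and damage that spared all three references while shifting both targets fivefold in every donor is implausible. Another integrity assay would not change the interpretation.

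Normalisation could be a problem because some common reference genes respond to hypoxia. Yours are validated and behave as usual in both arms, so they offer no sign of a shift capable of explaining this result. Genomic DNA and reagent contamination are poor explanations after DNase treatment and with blank negative controls. Selective loss of one cell type is also unlikely within six hours at equal viability, and splitting each donor's preparation accounts for differences between animals.

Islet cores can be short of oxygen even in a 21% incubator, but that would tend to raise your baseline and shrink the contrast. The mixture of cells limits the finding to the preparation as a whole, which is all you propose to claim. Finally, VEGFA and SLC2A1 are well-established targets of hypoxia-inducible factors, and both the timing and size of your response fit that biology.

You can conclude with high confidence that six hours at 1% oxygen induces VEGFA and SLC2A1 mRNA about fivefold in these neonatal pig islet cultures. Report the paired, normalised results with the six donors as your biological replicates, and carry on without further validation.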